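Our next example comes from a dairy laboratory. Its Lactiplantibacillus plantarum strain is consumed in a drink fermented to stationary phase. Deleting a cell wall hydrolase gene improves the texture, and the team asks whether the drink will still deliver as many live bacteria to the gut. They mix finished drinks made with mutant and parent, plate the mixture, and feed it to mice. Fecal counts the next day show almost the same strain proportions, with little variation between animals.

Can they trust that answer? Think about when a wall mutant fools us. Some are misshapen while dividing but look normal once growth stops. If you dose the resting cells, you may miss a large disadvantage that growing cells would have suffered. That is why a general claim that such a gene hardly matters calls for inocula from both phases.

Now look at what the customer swallows. The drink is fermented to stationary phase, and the mice received that very preparation. Nobody will consume an exponential culture, so a weakness confined to such a dose has no bearing on the team's question.

We therefore analyze the experiment in the ordinary way. For each mouse, take the mutant-to-parent ratio in the feces and divide it by the ratio plated from the mixed drink. Average the logarithms, calculate a confidence interval, and transform back. A narrow interval around one supports the reading you probably had at first. Delivered in the stationary-phase drink, the mutant is recovered about as well as its parent after one day in mice.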